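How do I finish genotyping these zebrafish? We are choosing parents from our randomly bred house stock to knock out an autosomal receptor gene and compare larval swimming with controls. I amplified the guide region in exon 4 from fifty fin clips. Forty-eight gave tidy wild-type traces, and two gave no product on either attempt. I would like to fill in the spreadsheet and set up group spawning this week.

Most people would drop the two awkward fish and breed the other forty-eight. That is unsafe, because a blank lane can be a genotype. If an existing deletion removes a primer site, homozygotes give nothing, while heterozygotes give flawless sequence from their intact chromosome. Carriers of a recessive allele also swim normally, but their offspring can put mutants in your control group.

1. Keep the fish separate. For both sexes, amplify exon 4, a neighboring exon and an unlinked DNA-quality control. Repeated target failure with a working control suggests a homozygous deletion. Try a second primer pair to exclude a simple mismatch.

2. Map any suspected gap with amplicons along the gene, then sequence cDNA amplified between retained flanking exons. House affected fish separately as references.

3. Estimate the carriers. With random mating and allele frequency q, homozygotes occur at q² and carriers at 2q(1−q). If your two fish are homozygotes, q is the square root of 2/50, or 0.2, and about a third of the stock are carriers. Even fifty successful reactions would not have cleared it.

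4. Demand evidence of two copies in every parent. This step matters most. Measure the target by quantitative or digital PCR against a single-copy autosomal reference, expecting about 1 for intact fish and 0.5 for carriers. Alternatively, map the breakpoints and amplify across the junction, or cross to a deletion homozygote and genotype n offspring, which misses a carrier with probability 0.5ⁿ. Validate whichever test you use, ideally on known carriers.

5. Spawn cleared fish in single pairs, and check offspring copy number and swimming before mixing families.

6. After editing, confirm that apparent homozygotes have two copies and that both parents carried the edit, because an edit opposite a deletion also reads as homozygous.

Your blanks do not yet prove a deletion, but your traces cannot exclude one.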